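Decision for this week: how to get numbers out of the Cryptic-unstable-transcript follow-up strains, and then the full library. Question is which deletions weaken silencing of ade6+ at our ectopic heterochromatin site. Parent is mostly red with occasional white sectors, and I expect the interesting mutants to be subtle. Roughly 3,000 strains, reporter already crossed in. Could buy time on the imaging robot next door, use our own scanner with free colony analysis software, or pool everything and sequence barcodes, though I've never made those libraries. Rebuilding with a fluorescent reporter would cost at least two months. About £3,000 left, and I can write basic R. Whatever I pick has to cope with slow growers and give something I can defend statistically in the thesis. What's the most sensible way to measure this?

Use your own scanner, which is cheap and repeatable, and rank by growth without adenine, with redness as supporting evidence. Colour finds strong mutants well, but intermediate pinks often reflect something other than silencing. Growth can miss the weakest effects, and its advantage may not hold at your ectopic site or with automated colour scoring, so compare both first.

- Pilot the follow-up strains this week with the parent, clr4Δ and known mild mutants for your site, trying 0, 5, 10 and 15 mg/L and full adenine.
- Pin at 384 density with four independently grown replicates in different positions, roughly 40 to 50 plates per medium including scattered parent controls and a filled border.
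- Scan at 600 dpi with automatic colour correction off, on days three, five and seven. Use pyphe for size and redness, checking its colour scores by eye.
- Correct for plate and position, then normalise size without adenine to size on full adenine to handle slow growers. Regress redness on size, since they also colour late.
- Test in limma, using separate plates as replicates, at 5% false discovery rate plus a minimum effect set from the pilot. Don't require hits to pass on both readouts. Favour colour only if its intermediate hits are richer in known silencing genes.
- Confirm hits from fresh crosses by counting red, sectored and white colonies blind, then by ade6 RT-qPCR.

Pin from a patch of many cells, because a single white founder can mimic a hit. Flag adenine pathway mutants too, as upstream blocks prevent both pigment formation and growth without adenine.

Buy robot time only if the pilot shows that imaging noise hides your mild controls. Barcode sequencing is a risky first attempt on this budget, and fluorescence is best saved for your top hits.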